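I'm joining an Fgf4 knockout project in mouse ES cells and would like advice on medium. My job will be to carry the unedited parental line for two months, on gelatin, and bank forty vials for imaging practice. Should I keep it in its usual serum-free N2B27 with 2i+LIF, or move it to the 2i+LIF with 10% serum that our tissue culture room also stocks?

Keep the usual medium. Long culture in a defined medium does call for thought when a gene has been removed, because the parent's growth no longer vouches for the cells. In this project, Fgf4-null cells can slow severely in serum-free 2i+LIF despite the MEK inhibition, for unknown reasons. They are therefore maintained with 10% fetal bovine serum, which is withdrawn at least a day before experiments.

That problem concerns cells lacking Fgf4, however, and yours have both copies. Continue in N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, split at the customary ratio, and freeze your forty vials as normal.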